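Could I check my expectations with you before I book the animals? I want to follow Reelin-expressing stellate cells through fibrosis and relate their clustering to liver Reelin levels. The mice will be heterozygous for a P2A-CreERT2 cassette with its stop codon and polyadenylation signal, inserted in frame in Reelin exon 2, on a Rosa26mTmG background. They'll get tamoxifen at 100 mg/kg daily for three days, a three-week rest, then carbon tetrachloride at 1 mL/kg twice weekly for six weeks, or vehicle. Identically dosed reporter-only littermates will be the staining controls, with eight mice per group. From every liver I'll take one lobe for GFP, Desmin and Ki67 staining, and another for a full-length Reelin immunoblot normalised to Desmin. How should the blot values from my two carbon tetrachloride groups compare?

Picture a stellate cell in your knock-in mouse. Whenever it transcribes the targeted allele, the message ends at the inserted polyadenylation signal. Its ribosomes make a short Reelin fragment, skip at P2A, make CreERT2 and stop. Only the other allele supplies full-length Reelin. The same cell in a reporter-only littermate has two working copies.

Tamoxifen then sends CreERT2 into the nucleus and the cell turns green. Over three weeks the drug largely clears, and since both groups receive it and carry mTmG, neither should separate them. With each carbon tetrachloride dose, the cell senses dying hepatocytes, activates and may divide. Whatever injury does to its Reelin transcription, it reaches harvest with just one productive allele. To close the gap, that allele would have to double its output, and Reelin heterozygotes generally do not compensate like that.

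Could reduced Reelin also change how the cell proliferates or clusters? Possibly, though that is much less certain than the protein deficit. Normalising to Desmin roughly adjusts for stellate cell abundance, but cannot restore output per cell.

Expect the knock-in group to give roughly half the full-length Reelin per Desmin of the reporter-only group, with a similar gap under vehicle. Your littermates remain useful staining controls, but don't pool their blots with the knock-ins. Relate clustering to Reelin within the knock-ins, describe them as Reelin heterozygotes, and compare Desmin, Ki67 and fibrosis between genotypes. If you need tracing at normal Reelin levels, use a cassette at the end of the coding sequence and verify its expression before booking.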